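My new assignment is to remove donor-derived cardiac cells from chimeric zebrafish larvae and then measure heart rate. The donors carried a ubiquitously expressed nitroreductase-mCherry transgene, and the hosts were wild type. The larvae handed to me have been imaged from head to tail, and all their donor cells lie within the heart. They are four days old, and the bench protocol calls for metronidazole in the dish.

Does the broad promoter matter here? It would if these animals also had nitroreductase in the brain or retina. Bathing would then kill cells there, and I would try caudal vein injection to gain cardiac selectivity. But these hosts have donor cells only in the heart, so there is no second sensitive population to protect. I will put the drug in the dish as written. I will keep some chimeras in vehicle, expose wild-type larvae to control for drug effects, and verify that the red cells have gone before comparing heart rates.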